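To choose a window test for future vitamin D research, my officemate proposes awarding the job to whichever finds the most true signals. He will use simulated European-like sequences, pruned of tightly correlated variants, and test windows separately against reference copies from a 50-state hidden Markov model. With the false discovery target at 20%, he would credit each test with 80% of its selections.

His totals would credit false hits as true and could crown the wrong test. In these simulations, such copies (knockoffs) breach the target for common and rare variants alike. Five sets generated by sequentially regressing variants on their neighbours stay within it.

For each test, he should analyse a few hundred traits with detectable planted effects in a typical 200 kb of his genotypes. He should average the noncausal proportion selected, by variant class, entering zero for empty runs. Wherever 20% is clearly exceeded, he should report and use the measured rate, or substitute sequential knockoffs and recheck before ranking.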